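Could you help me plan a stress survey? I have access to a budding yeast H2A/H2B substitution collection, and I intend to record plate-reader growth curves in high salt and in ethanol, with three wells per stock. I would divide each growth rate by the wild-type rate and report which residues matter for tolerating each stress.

Use the curves to pick candidates, because replicate wells share any peculiarity of their stock. With yeast H3/H4, moving library alleles onto plasmids in a new host sometimes removes a strong sensitivity and sometimes worsens growth. Nobody has established which version to believe, and that is reason to test your H2A/H2B hits.

Integrate each candidate and a wild-type cassette in parallel into a verified haploid, matching histone gene dosage. Repeat the curves with several independent, sequence-confirmed integrants, then with segregants from a cross. Report the residues whose stress response travels with the allele.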